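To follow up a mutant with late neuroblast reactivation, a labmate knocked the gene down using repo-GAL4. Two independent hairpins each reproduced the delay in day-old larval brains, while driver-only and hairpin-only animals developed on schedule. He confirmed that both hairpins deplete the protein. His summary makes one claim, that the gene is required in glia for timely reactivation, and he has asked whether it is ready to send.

The summary can go as written. Counting labeled cells by subtype matters when someone credits a phenotype to one kind of glia, because a supposedly selective driver may reach other kinds at that age. He used a pan-glial driver and claims only a glial requirement, which holds whichever subtypes are responsible. The usual checks therefore suffice. Independent hairpins make off-target effects unlikely, the parental controls address effects of the insertions alone, and protein loss confirms the knockdown. He has no need to map subtypes first.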